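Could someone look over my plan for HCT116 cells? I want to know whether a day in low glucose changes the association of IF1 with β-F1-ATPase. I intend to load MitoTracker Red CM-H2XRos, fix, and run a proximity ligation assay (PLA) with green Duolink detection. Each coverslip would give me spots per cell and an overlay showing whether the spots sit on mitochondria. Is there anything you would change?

I would take the counts from coverslips that get no MitoTracker. Bench experience with this combination is that loaded samples show fewer spots, by an unknown amount. The dye might hinder amplification, although comparing single planes with whole-cell projections could explain some or all of the drop. Splitting the samples is a workable precaution either way, even though it has not been shown to improve counts.

Seed two sets for each glucose level. Give one set 500 nM dye for 30 minutes while alive, then fix both and run the PLA together. Include dye-free controls lacking one primary antibody.

For the unstained set, collect z-stacks through whole cells, make maximum projections, apply one threshold chosen from the controls, and divide total spots by nuclei. For the stained set, overlay spots on mitochondria in single planes, since projections create false overlap.

Measure mitochondrial content as well, by immunostaining if low glucose alters membrane potential, and add spots per unit content if it differs. Base your glucose comparison on the dye-free set.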